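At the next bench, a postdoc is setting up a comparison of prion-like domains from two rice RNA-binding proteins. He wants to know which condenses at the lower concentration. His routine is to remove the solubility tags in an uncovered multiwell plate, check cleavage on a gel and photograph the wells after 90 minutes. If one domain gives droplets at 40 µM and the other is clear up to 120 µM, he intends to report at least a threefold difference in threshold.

Most people would start just as he does, by confirming that the tag is off and then looking for droplets. The gel, however, shows only that digestion is finished. A cleaved prion-like domain can remain clear for hours at a concentration that eventually condenses. This is known for the purified FUS domain, where the clear period can last about 10 hours. For the rice domains, he should treat the lag as unknown and start with a 12-hour incubation. His proposed difference rests on early clear wells, so it could reflect speed instead of threshold.

He should concentrate both proteins with their tags attached, using 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA, and extend the weaker domain's series to about 300 µM. After adding 1 µM protease, he should load and seal the wells immediately. Simply leaving the open plate overnight would concentrate the protein by evaporation. The gel sample should come from a separate aliquot at about 30 minutes, while the plate stays closed at 20°C until imaging.

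Because these are different proteins from FUS, any concentration that condenses only late deserves a short follow-up. He should cleave fresh protein at that concentration, add a trace of preformed droplets to one portion, and compare it with an unseeded portion over two hours. Slow nucleation, the likely cause of the FUS delay, predicts prompt growth only with seeds, and that result would justify waiting longer. Seeds that fail to grow should send him to check cleavage, oxidation and evaporation.

The change to make now is to replace the 90-minute photographs with images of both sealed series at 12 hours. He should calculate the fold difference from those images and report it as a ratio of apparent thresholds at 12 hours and 20°C.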